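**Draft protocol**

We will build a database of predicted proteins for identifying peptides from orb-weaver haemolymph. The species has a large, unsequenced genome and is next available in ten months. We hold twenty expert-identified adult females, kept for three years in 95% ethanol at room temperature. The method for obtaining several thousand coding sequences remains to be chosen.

**Comments**

Losing the only voucher is no concern with twenty animals. The choice turns on whether a harsh treatment has erased the most direct signal, which is easily assumed even when a small, durable piece would suffice. For example, one protein complex clamps around spliced RNA and survives a detergent expected to strip it off. Here, dismissing stored RNA could cost ten months, although assembly needs only overlapping fragments.

Spiders kept like yours can yield thousands of coding sequences, probably because dehydration slows RNA decay. Try them first.

1. Reserve a voucher, blot three animals dry, and grind each whole over liquid nitrogen.
2. Extract each in 900 µl of TRIzol with 8 µl of glycogen, scaling up for large bodies.
3. Amplify cDNA from the best extracts, sequence and assemble.
4. Remove prey and microbial transcripts, then translate the coding regions.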